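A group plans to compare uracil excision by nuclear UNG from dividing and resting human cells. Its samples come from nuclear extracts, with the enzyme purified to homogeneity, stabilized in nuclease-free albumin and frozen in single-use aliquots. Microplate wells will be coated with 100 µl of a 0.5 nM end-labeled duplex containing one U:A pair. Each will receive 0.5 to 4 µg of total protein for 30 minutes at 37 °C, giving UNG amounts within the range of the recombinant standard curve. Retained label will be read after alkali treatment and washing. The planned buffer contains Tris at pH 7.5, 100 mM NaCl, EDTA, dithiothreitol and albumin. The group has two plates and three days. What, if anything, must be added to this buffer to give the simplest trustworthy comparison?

An addition would be needed only if the reaction lacked something essential or if something other than UNG could release the label.

Magnesium is the obvious candidate, but UNG hydrolyzes the glycosidic bond without a metal and works in EDTA. Magnesium can influence the nuclear enzyme's rate, but a comparison under common conditions does not require it. AP endonuclease is also unnecessary, because your alkali treatment cleaves the abasic site.

Crude extracts might call for competitor DNA or inhibitor controls to deal with DNA-binding proteins, nucleases and other uracil glycosylases. Your enzyme is purified to homogeneity, however, its carrier is nuclease-free, and EDTA further suppresses metal-dependent nucleases. Adsorption and oxidation are already addressed by albumin and dithiothreitol, while single-use aliquots avoid repeated thawing.

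The remaining concern is substrate exhaustion. Each well holds at most 100 µl × 0.5 nM = 50 fmol of duplex. If even the lowest protein load were entirely UNG, at roughly 35 kDa, it would supply 0.5 µg ÷ 35,000 g/mol, or about 14 pmol. Such an excess could drive both samples to completion and hide a difference. But total protein here includes the stabilizing albumin, and you state that the actual UNG amounts fall within the standard curve. The microgram loads therefore give no reason to slow the reaction with extra salt or competitor.

Purification does remove partners such as PCNA and RPA, but adding them back would change the question from how the isolated enzymes compare to how their complexes behave.

Add nothing, and run both preparations alongside the recombinant standards in the planned buffer. I am confident that it will support the assay, with retained label falling as UNG increases, whether or not the two sources prove to differ.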